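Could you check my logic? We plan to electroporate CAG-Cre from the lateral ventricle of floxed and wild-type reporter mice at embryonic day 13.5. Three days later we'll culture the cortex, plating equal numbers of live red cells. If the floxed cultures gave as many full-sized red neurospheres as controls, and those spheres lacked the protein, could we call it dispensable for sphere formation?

Most people would ask about leftover protein, but your supposed result already excludes that.

A subtler issue is whether the treatment reaches the cells of interest, since any group left out goes untested. In neural grafts, for instance, some neurons silence their fluorescent marker, so recording only from glowing cells possibly understates the graft's maturity. Adult ventricular electroporation has such a gap: probably because of the route, it labels mostly ependymal-layer cells, which form only transient clusters. Labelled spheres from adults call for GFAP-CreERT2 and tamoxifen.

That problem requires stem cells that the plasmid misses. In your embryos, the ventricle is lined by radial glia, which are themselves the stem cells and are readily electroporated. Go ahead as planned, and read that result as showing that these progenitors can form primary spheres without the protein in your medium.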